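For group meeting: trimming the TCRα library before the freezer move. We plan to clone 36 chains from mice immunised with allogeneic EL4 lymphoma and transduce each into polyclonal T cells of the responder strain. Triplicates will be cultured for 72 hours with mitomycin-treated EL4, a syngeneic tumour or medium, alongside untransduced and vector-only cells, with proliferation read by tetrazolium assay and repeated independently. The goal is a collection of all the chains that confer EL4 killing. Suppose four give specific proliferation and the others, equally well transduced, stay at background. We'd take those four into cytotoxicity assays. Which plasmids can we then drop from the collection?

What must be true before I discard a plasmid? I need evidence that its chain fails to confer killing. The screen measures metabolic activity after three days, as a proxy for proliferation.

Could the negatives simply be technical failures? Equal transduction makes poor delivery unlikely. Triplicates and an independent repeat reduce chance misses. The syngeneic tumour helps exclude nonspecific growth. None of these shows that a killer must proliferate.

Is background really a blank? No, because the responders are polyclonal and EL4 is allogeneic. Untransduced and vector-only cells already contain alloreactive clones. Each introduced α chain also pairs with many endogenous β chains, and perhaps only a few pairs recognise EL4. Their added growth could vanish within that existing response.

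Do the wells differ only in T cell number? Again, no. Mitomycin stops EL4 dividing, but surviving cells can still reduce tetrazolium. A chain that causes killing removes some of that signal. This loss could offset any gain from T cell growth, so an effective chain could read as background.

Would a cleaner proliferation assay solve it? Only partly. Cytotoxic granule release can need less stimulation than sustained division. Strong stimulation can also kill previously activated T cells. I therefore expect the four positives to be good candidates, but I see a real risk of killers among the other 32. I can't say how many. Testing only the four would never reveal them.

So which plasmids can go? I would drop none on this result, and I am confident the screen cannot justify it. Move all 36, which fit in one freezer box. Then test every chain directly for EL4 killing across several effector to target ratios, against vector-only cells and with the syngeneic target alongside. Drop only those that repeatedly add no specific killing.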